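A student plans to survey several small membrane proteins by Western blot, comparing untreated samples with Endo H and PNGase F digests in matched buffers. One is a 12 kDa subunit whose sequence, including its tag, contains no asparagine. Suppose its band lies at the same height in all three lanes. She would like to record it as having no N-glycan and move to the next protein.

**When can complete digests with these enzymes differ?**

After losing an Endo H-sensitive glycan, a small membrane protein can run slightly above its PNGase F product, on thin evidence from fly rhodopsin. The residual GlcNAc is probably why, though PNGase F's asparagine-to-aspartate conversion could be responsible.

**Could an unresolved sugar be hiding on an asparagine here?**

No. Without asparagine, this subunit was never N-glycosylated, so both digests should run identically.

**What should she record?**

She should record no N-glycan and move on without further controls.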